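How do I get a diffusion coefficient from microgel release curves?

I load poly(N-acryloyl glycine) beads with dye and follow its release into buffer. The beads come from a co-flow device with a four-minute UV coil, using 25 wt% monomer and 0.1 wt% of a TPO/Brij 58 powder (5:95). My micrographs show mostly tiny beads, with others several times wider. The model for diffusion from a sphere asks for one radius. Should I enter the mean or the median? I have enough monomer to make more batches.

Best answer: Neither will be dependable for this batch. Diffusion time scales with radius squared, and large beads hold a disproportionate share of the dye, so a single-radius fit confuses size spread with transport. Make uniform beads first.

The likely source of the spread is your initiator. Its Brij 58 lowers the interfacial tension γ, raising the oil's capillary number, μU/γ, where μ is viscosity and U is velocity. At 0.1 wt% powder, the nozzle can jet when it should drip. You can probably use a hundred times less.

1. Stay at 25 wt% monomer, where gelation depends little on initiator loading. Work near pH 3 without calcium, since higher pH slows gelation and calcium encourages satellite droplets.

2. Test successive tenfold reductions of powder by photorheology and adopt the lowest that gels reliably. Lacking a rheometer, use 0.001 wt% of whole powder. Mix 10 mg into 10 g of water and include 10 mg of this in each gram of feed.

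3. Lengthen the exposure to about 20 minutes, and at least ten film gel times. Exposure equals illuminated volume divided by total flow, so your coil needs to be about five times longer at unchanged flows.

4. Adjust the pumps until drops detach regularly at the tip.

5. Measure about 100 beads in oil. Their standard deviation should be under 10% of the mean diameter. Check conversion by FTIR too. Debris or cloudiness calls for longer exposure first, small irregular beads call for less powder or flow, and fused beads suggest merging before gelation.

6. Measure the swollen radius R in your release buffer, repeat the release, and fit D. At late times, the fraction remaining is approximately (6/π²)exp(−π²Dt/R²), assuming diffusion-controlled release into a well-stirred sink.

These starting values rest on limited evidence, and the surfactant's role is inferred. You can check the fix by watching your nozzle with both feeds at identical flows.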